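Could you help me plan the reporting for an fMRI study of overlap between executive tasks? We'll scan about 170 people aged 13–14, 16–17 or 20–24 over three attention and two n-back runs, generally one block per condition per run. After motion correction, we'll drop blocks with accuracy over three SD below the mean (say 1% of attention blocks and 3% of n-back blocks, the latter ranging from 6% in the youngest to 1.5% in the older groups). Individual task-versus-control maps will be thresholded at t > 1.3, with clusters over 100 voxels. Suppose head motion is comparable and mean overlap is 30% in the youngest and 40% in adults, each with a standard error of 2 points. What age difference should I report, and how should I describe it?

Dropping blocks could weaken the youngest group's maps, but the imbalance is small. Retaining 94% rather than 98.5% of n-back data lowers t values by roughly 2–3% on average. Losses are concentrated, since one dropped block halves a condition's data, but only about 12% of the youngest versus 3% of adults would be affected per condition. That might shift mean overlap by roughly a point or two, well short of ten, and motion is comparable.

Report that overlap between attention and n-back activation at your threshold was 10 percentage points greater in adults than in 13–14-year-olds (40% versus 30%; standard error 2.8, 95% confidence interval about 4.5–15.5), describing it as a cross-sectional age difference.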